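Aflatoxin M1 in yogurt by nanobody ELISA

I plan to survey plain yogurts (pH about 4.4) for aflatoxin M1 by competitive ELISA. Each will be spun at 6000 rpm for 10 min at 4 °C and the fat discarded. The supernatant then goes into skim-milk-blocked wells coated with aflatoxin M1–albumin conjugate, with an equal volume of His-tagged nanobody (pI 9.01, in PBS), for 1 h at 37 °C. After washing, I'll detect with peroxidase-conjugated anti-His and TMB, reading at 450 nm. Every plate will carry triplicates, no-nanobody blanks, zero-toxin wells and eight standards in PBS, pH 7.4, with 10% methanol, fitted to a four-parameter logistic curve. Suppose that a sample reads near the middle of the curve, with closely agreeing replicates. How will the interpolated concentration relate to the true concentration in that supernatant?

The samples enter the wells as undiluted acidic whey, while the standards are in neutral buffer. Yogurt contains roughly 100 mM lactic acid and lactate, so an equal volume of PBS, with about 10 mM phosphate, will not neutralize it. Binding will occur at roughly pH 4.5 to 5 in the samples and 7.4 in the standards. That gap can change the charge of the binding site and the coating, and the samples also contain whey proteins and calcium but lack the standards' methanol.

The interpolated value therefore cannot be taken as the true concentration. Most likely, weaker binding will lower the absorbance and be read as extra toxin, giving an overestimate or even a false positive. Altered nonspecific sticking of this basic nanobody could push the other way, so the size of the error needs measuring. Close replicates show only precision.

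Neutralize and reclarify the supernatants, prepare standards in identically treated toxin-free yogurt supernatant, and check spike recovery and agreement across dilutions before surveying.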